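Where does the error go when an assumption is wrong?

In models of how people adjust their reaching, the noise in planning a movement is often declared constant. It probably rises early in learning, and the fit assigns the surplus to noise in carrying the movement out.

In protein chemistry, unfolding is often treated as a single event. Stiffening one loose helix can then masquerade as a large gain in the whole protein's stability, probably because separate transitions blend into one smooth curve.

Both fits can look good, probably because an adjustable quantity has soaked up the mistake.

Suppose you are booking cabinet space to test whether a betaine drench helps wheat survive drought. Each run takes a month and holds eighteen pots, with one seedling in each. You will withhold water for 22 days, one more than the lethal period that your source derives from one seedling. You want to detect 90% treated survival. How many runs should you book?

One run seems ample, but only if untreated survival is declared to be zero. That declaration corresponds to constant noise or single-step unfolding, and the drench's effect absorbs its error. You would overestimate the gap and book too little space. Unlike a model, a trial short of controls cannot be rescued by refitting.

1. Treat lethality based on one seedling as unverified. Half could survive even a slightly longer drought.
2. Calculate each group as 16p(1 − p)/d² + 2/d, where p is mean survival and d the difference. For 90% against 50%, this gives 26.
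3. Book three runs, randomising nine treated and nine untreated pots in each.
4. Judge protection against these concurrent controls, never from a few survivors beside one dead plant.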